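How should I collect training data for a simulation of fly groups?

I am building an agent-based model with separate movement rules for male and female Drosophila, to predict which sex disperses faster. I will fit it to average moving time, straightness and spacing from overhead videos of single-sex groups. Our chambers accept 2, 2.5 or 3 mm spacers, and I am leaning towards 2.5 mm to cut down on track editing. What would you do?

Use 3 mm for both sexes and fit to per-video averages. Tight ceilings alter walking more in females, so your model could learn a chamber effect and predict it as a sex difference in dispersal. You cannot assume that 2.5 mm avoids this. Averages from uniform groups mostly withstand identity swaps, which you can confirm by editing a few videos. Fit wall and central behaviour separately, because pooling hides some distortions. Even 3 mm is not proven free of confinement, so check a taller chamber before extrapolating to open space.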